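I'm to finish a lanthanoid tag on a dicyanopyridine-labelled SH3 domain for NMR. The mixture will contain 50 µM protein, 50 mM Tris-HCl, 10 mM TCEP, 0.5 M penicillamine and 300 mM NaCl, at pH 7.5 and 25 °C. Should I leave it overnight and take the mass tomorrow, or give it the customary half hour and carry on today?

A short incubation with a charged reagent makes me pause, since rates remembered from related chemistry can be far too optimistic. Repulsion may be responsible, though that's unproven. With these tags, dilute aminothiol and low salt leave one or both nitriles unreacted, and I'd be titrating metal into an incomplete site.

For that to happen, though, one of those ingredients has to be scarce. I have half-molar penicillamine and 300 mM NaCl, exactly the conditions under which both nitriles convert in 30 minutes. A night's wait would buy nothing.

I'll stop at half an hour, take the routine mass, expecting 391 Da over the untagged domain, and exchange into NMR buffer today.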